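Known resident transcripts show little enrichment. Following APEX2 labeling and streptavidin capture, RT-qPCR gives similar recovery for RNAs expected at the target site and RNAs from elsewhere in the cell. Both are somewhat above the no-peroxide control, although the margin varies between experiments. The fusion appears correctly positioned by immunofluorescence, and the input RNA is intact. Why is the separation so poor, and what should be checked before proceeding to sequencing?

The likeliest explanation is weak specific labeling, leaving recovery dominated by background. A small, variable margin over the no-peroxide control fits this, and immunofluorescence establishes location without demonstrating activity. I would hold off sequencing and check the following in order.

1. Confirm that labeling is strong and local. Stain labeled cells with fluorescent streptavidin and run a streptavidin blot, including no-peroxide and no-enzyme controls. If signal is weak, use fresh reagents, starting with 0.5 mM biotin-phenol for 30 minutes and 1 mM peroxide for 60 seconds in pyruvate-free medium. If it is widespread, reduce expression and quench promptly with fresh 10 mM ascorbate, 10 mM azide and 5 mM Trolox.

2. Check labeling of the RNA itself. Dot blot about 500 ng of purified RNA and confirm that RNase treatment followed by cleanup removes the signal. If proteins label well but RNA does not, try biotin-aniline, which labels RNA more efficiently. The customary 0.5 mM can limit yield, so compare it with 5 mM in your cells, keeping the higher dose if resident recovery rises without worsening separation. Avoid 5 mM biotin-phenol, which increases off-target RNA recovery.

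3. Test capture with biotinylated and unmodified RNA spikes. Poor recovery of the first suggests bad beads, free probe carryover or elution losses. Appreciable recovery of the second indicates sticking, so use fewer beads, block them, include 1 M salt washes with detergent, and change tubes before elution.

4. Consider whether the compartment is open to its surroundings. On a cytosol-facing membrane or in a condensate, APEX2 also labels passing RNA, and a faint diffuse enzyme pool can contribute substantially. If labeling and capture are both good, this becomes the leading explanation. Compare against untargeted APEX2 at similar expression in the surrounding compartment.

Measure percent of input for at least three residents and three nonresidents of similar abundance, including one behind a membrane, such as MT-CO1 for a cytosol-facing bait. Proceed when residents separate consistently across three independent labelings. Expect severalfold or more for an enclosed compartment, whereas twofold over the spatial reference can be useful for an open one. If separation still fails, verify the residents by FISH in your cells and try another bait.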